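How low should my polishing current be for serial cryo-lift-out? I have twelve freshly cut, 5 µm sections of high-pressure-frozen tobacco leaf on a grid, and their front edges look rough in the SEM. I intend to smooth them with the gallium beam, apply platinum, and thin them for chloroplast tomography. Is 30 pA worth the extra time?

Low current alone won't prevent curtaining streaks. Your beam enters through a bare top, whose bumps probably become grooves that the coating inherits. First give the tops about 20 seconds of organometallic platinum, with the grid facing the injector. Then polish the leading faces through that cap, with the grid perpendicular to the beam. A current of 1 nA suffices. Finally, coat the faces for about 60 seconds at the milling angle. Experience differs between labs and the evidence is qualitative, so check one lamella by cryo-TEM for gap-free platinum and minimal streaking.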